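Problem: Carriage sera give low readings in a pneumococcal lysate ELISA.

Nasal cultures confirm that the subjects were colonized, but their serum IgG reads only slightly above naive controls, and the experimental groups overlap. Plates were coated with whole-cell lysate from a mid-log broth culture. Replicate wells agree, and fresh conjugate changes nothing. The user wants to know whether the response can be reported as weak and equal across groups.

Pneumococci colonize as aggregates and biofilms, whose proteins differ considerably from those of broth cells. Carriage antibodies therefore tend to bind biofilm lysate better, and a broth coating can both understate responses and hide group differences.

1. Confirm by crystal violet staining that the coating strain forms good biofilms. Poor formers add little signal.
2. Dilute it 1:100 in Todd-Hewitt broth with 0.5% yeast extract. Leave it in a polystyrene dish for 24 hours at 37°C in 5% CO₂.
3. Wash twice with PBS and collect the adherent cells. Lyse these and mid-log cells identically.
4. Coat each lysate at 2 µg/mL, with residual detergent low and equal.
5. Retest all sera on both, titrating around 1:1,000. Naive controls should stay low.

Report both background-corrected signals and the biofilm-to-broth ratio, which is unreliable when the broth signal nears background. The evidence is limited and supports no standard correction factor, so old readings cannot simply be rescaled. Withhold the conclusion of no difference until both coatings have been read.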